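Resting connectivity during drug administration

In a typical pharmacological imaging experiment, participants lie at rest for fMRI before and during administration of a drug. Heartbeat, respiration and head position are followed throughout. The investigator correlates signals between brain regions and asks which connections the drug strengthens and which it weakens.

These correlations arise from shared neural activity and shared artefact, and drugs can alter both. Even good recordings leave some artefact unexplained. Under ketamine, physiological or tissue regression can yield mostly increases, yet independent component analysis (ICA) denoising mostly decreases. Therefore regress spatial ICA noise components together with motion and physiology, then repeat without ICA. As a control, give the tissue model phase-randomised versions of the ICA and physiological regressors; reproducing the ICA result this way implicates regressor count. Since no pipeline provides ground truth, present all, favouring ICA when drug-related noise is substantial or unknown.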